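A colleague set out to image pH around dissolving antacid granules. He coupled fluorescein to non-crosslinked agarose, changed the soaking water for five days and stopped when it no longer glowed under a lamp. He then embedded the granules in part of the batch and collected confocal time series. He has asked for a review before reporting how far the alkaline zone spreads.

His stopping rule cannot establish attachment, because agarose may hold free dye for weeks, and its movement can distort the zone. He should repeat the imaging after completely dissolving the unused stock in DMSO, precipitating with acetone, soaking overnight in fresh acetone, drying and recasting.

Support for this cleanup is modest, so he should first measure fluorescence recovery after photobleaching at several spots, including one followed for 1–2 hours. Regained intensity divided by bleached intensity should remain indistinguishable from zero, with his water-washed gel serving as the positive control.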